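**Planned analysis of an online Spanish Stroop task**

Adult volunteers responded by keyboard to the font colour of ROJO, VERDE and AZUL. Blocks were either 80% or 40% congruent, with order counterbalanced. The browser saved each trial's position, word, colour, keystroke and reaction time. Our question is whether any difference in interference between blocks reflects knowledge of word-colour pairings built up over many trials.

Remembering just the last keystroke made to each word could generate the whole difference. Previous-trial covariates miss this whenever other words intervene.

Using unfiltered sequences within volunteer and block, we will look up that keystroke at any lag and score it +0.5 if correct for the present trial, otherwise −0.5. We will add this score to a multilevel congruency-by-block regression, holding trials constant. If it eliminates the interaction, we will not claim cumulative learning. Prior reports conflict, so the analyst must check that shrinkage approximates our design's prediction of 0.6 times the matching benefit.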